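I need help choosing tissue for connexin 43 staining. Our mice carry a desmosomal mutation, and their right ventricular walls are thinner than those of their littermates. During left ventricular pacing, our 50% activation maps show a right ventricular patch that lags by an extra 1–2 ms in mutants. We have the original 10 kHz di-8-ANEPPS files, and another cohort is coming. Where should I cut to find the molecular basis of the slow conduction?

Establish that the patch really activates late before cutting around it. A thin wall probably admits septal fluorescence, adding a slow tail to the upstroke and shifting its midpoint a couple of milliseconds later. Thinner mutant walls could admit more, so littermate controls may not cancel the error.

Start by classifying nearly raw upstrokes in both genotypes and overlaying the fast-then-slow sites on your patch. Then recalculate all activation times from the peak Savitzky–Golay derivative, with the window as short as stability allows and the peak on the opening fast phase. Map the old times minus the new, compare genotypes again and report both versions.

A patch that fades is a poor staining target. Even a persisting millisecond is inconclusive at two-phase sites, since retiming removes only about half the error. Support for these magnitudes is limited, so record unipolar electrograms inside and outside the patch in the coming cohort and compare their steepest downstrokes.

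If they confirm the lag, sample the patch, adjacent tissue and matching littermate sites. Otherwise, choose samples by anatomy without labeling them slow.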